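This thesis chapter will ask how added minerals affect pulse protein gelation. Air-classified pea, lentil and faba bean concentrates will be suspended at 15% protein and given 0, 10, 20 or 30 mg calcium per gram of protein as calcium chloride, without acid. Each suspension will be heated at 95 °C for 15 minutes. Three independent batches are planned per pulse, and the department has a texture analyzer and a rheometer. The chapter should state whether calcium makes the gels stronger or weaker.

Gel strength will be analyzed as two separate outcomes. In these concentrates under these conditions, calcium lowers compression hardness without clearly changing the small-strain storage modulus, G′. A ranking by hardness alone would therefore imply a loss of stiffness that the modulus does not show.

Each batch will be divided among all four calcium levels, with replicate portions for both instruments. Hardness will be recorded at fixed compression settings. G′ will be measured at 1 rad/s, within the linear range found by a strain sweep. A cut cross-section of every formulation will be photographed.

For each pulse and outcome, differences from the same batch's calcium-free control will be estimated with confidence intervals. Hardness, G′ and the photographs will appear together in one figure.

The discussion will offer trapped air and a coarse, brittle network as possible explanations, since either could produce this pattern. Where hardness falls and G′ holds, the conclusion will read "lower hardness, with no clear change in G′." The words "less stiff" will be reserved for a measured decrease in G′.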